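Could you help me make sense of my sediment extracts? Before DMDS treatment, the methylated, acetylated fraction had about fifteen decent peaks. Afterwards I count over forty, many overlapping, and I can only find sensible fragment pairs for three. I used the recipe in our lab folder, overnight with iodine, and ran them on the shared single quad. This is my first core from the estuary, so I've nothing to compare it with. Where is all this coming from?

Most of the extra peaks are probably side products. DMDS behaves well with isolated double bonds, but sediment fractions contain other compounds that can each give several products. I'd consider these causes, in order:

- Allylic acetates and polyunsaturates are reacting in other ways. The former slowly exchange acetate for a methylthio group even at room temperature, each giving two overlapping isomers that keep a double bond and lack the usual fragment pair. Look for these 12 mass units below the parent, much of which may remain after one night. Polyunsaturates give cyclic and multiple adducts, especially when heated. Milder conditions help with those, but both classes really need other derivatives.
- Some of the increase is real. Monoene isomers that coeluted can separate as adducts, and incomplete reaction leaves the parents alongside them.
- Sulfur or contaminants are contributing. Estuarine mud often contains elemental sulfur, which can form methyl polysulfides with DMDS. Look for m/z 64 and 256 in the untreated run, and remove it with activated copper before derivatizing. Phthalates (149) and siloxanes (207, 281) point to plastics and septa.

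Start by overlaying your existing runs to see which original peaks disappeared, since saturated compounds should be unchanged. Then extract m/z 61 to flag likely methylthio compounds. A true monoene adduct has two strong fragments that add up to the parent mass plus 94. For methyl esters, try 217/145 for 16:1 n-7, 217/173 for 18:1 n-9 and 245/145 for 18:1 n-7. Fragments carrying acetate readily lose 60, so some of your missing pairs may simply add up 60 short.

Next, run a reagent blank and methyl oleate through the same recipe. A busy blank means contamination, several oleate products mean harsh conditions, and two clean runs point to your sample's chemistry.

For the repeat, separate ordinary esters from hydroxy compounds on silica before acetylating. Treat the ordinary esters in 50 µL hexane with 100 µL DMDS and 20 µL iodine in ether (60 mg/mL), overnight at 40 °C, then quench with 5% thiosulfate. Run the hydroxy fraction as TMS ethers, hydrogenating a portion first to confirm the OH positions. If polyunsaturates matter, make pyridylcarbinyl esters from a separate aliquot.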